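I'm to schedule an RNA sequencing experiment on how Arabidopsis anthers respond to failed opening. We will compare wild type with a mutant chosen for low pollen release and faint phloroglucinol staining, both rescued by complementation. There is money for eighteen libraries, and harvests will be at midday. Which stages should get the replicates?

The schedule hangs on a negative from one chemically fussy test, and such tests confuse modified material with missing material. Galactose at the tip of a fish egg sugar chain escapes the usual diagnostic enzyme when attached to another galactose.

Phloroglucinol's preference is for coniferaldehyde residues, so lignin could be largely intact. Faint anthers can fluoresce normally and open normally, releasing little because pollen aborts. I might sequence dying pollen and label it a dehiscence response. Rescue only ties both traits to the gene.

Before calling failed opening even likely, I'll section stages 11 to 13 from three plants per genotype and examine intact anthers with Alexander stain. Pollen can look plentiful at 11 and vanish later. If it stays trapped, I'll sequence those three stages in triplicate. If anthers open around collapsed grains, we need another mutant.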